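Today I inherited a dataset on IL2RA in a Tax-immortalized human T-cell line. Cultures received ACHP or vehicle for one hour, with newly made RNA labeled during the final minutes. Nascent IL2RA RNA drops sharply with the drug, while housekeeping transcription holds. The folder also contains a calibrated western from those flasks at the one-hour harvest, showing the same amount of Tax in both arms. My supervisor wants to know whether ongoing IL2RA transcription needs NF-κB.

I would hesitate if Tax had declined. T cells can lose that protein when NF-κB is disabled by drugs, dominant-negative IκBα or Tax mutations, even while its message persists, and targets then fade for lack of an activator. The literature is inconsistent on this, so the blot is always worth checking. Here it shows undiminished Tax when transcription had already dropped. I will therefore normalize nascent IL2RA to the housekeeping transcripts, compare drug with vehicle across replicates, and report that the result supports an NF-κB requirement.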